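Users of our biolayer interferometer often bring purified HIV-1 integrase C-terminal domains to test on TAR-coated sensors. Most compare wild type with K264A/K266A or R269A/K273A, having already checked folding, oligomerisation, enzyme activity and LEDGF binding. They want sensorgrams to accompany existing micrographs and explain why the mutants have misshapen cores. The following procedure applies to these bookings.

1. Book a second set of sensors for INI1/SMARCB1. Its Rpt1 domain needs the same integrase residues as TAR, an overlap that neither RNA sensors nor the usual quality checks reveal.

2. Load those sensors with His-SUMO-INI1(183–304). Trimming it to 183–265 sacrifices much of the binding.

3. Run both partners in about 100 mM NaCl. At 500 mM, RNA binding weakens while INI1 binding persists.

4. Pick subsaturating concentrations from wild-type runs, because saturation hides defects. Bracket the response with W235F, which retains both interactions, and W235E, which loses them.

5. Subtract reference responses, then divide mutant by wild type at matched loading. This puts both partners on one scale.

6. Check full-length proteins by pull-down, since evidence for INI1 loss in K264A/K266A is limited to the isolated domain.

7. Report both ratios together. An RNA-specific claim requires INI1 binding comparable to wild type and W235F within replicate scatter. Expect similar losses of both partners instead, in which case the micrographs implicate the shared surface without identifying the responsible interaction.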